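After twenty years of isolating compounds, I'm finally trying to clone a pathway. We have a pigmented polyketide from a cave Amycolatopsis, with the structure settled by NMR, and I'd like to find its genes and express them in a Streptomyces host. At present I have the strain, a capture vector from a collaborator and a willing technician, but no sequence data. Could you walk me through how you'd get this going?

Sequence the genome first, because the capture design depends on knowing the cluster and its ends. Allow six to twelve months overall.

- Grow a pigment-producing colony in TSB, harvest young mycelium, and prepare high molecular weight DNA by lysozyme treatment and salting out. Order PacBio HiFi, or about 100× nanopore with Illumina polishing, and ask for a long-read-first assembly. In DNA this GC-rich, assemblers that start from Illumina reads, such as Unicycler, can lose whole clusters that those reads cover poorly. This varies between labs, so if no cluster fits your compound, check the assembly method and have the raw long reads searched for related genes.
- Run antiSMASH and let your structure choose among the candidates. An aromatic pigment suggests a type II PKS, typically a 20 to 50 kb cluster, while a polyene suggests type I. Match tailoring enzymes to your sugars, halogens and methyl groups. If the strain is tractable, disrupt the ketosynthase and look for pigment loss. Otherwise, compare its transcription in producing and nonproducing cultures.
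- Get the vector's map and confirm that it has oriT, an integrase and a usable Streptomyces marker. If it is a yeast TAR vector such as pCAP01, add homology arms of about 1 kb, and release the cluster with flanking restriction enzymes or Cas9. Include a few extra kilobases each side, screen by PCR at both ends and the middle, and sequence the whole plasmid.
- Conjugate from E. coli ET12567/pUZ8002 on mannitol soya agar with 10 mM magnesium chloride, overlaying with selection and nalidixic acid after 16 to 20 hours. That donor is already kanamycin resistant, so a kanamycin vector calls for triparental mating. Try both S. coelicolor M1152 and S. albidoflavus J1074, which lack strong competing pigments.
- Grow several exconjugants in three or four media for five to ten days, alongside empty vector controls. Compare extracts with your authentic compound by LC-MS and UV, since shunt products can be coloured too.

If nothing appears, overexpress the cluster's activator, then try promoter replacement or an Amycolatopsis host. If you get intermediates, look for missing tailoring or sugar genes. For clusters above about 80 kb, or after two failed captures, I would outsource a BAC library.

Your technician can practise conjugation with the empty vector while the sequencing runs.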